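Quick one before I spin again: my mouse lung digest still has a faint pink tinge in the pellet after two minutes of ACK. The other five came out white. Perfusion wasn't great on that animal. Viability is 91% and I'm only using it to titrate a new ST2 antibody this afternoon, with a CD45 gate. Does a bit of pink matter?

No, a faint pink tinge won't matter for this, so go ahead and spin. It's just a few leftover red cells from the poorer perfusion, and your CD45 gate will exclude them. With 91% viability, I'd skip a second round of ACK, which would cost you cells for little gain.

Wash, resuspend and filter as usual. Count only nucleated cells, using acridine orange or Türk's solution if you have it, so that red cells don't inflate the number. On the cytometer, set your stopping gate on live CD45+ events.

For the titration itself, the main difficulty is that ST2+ cells are scarce in naive lung and the staining can be fairly dim:

- Use 1 to 2 million cells per well in your normal staining volume, with Fc block and a viability dye.
- Try six to eight twofold dilutions, starting at twice the suggested concentration, plus a well with everything except ST2. Stain for 30 minutes at 4°C, or however you will in the real experiment.
- Gate on lymphocytes by scatter to avoid autofluorescent alveolar macrophages. If you can add lineage and CD90.2, the lineage-negative CD90+ cells are rich in ILC2s and give you a much clearer positive population.
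- Aim for a few hundred ST2+ events per well, and choose the lowest concentration on the stain index plateau.

If the signal is weak at every dilution, try a short spleen-style mechanical preparation of lung or a gentler digest before blaming the antibody, since proteases can trim surface markers.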